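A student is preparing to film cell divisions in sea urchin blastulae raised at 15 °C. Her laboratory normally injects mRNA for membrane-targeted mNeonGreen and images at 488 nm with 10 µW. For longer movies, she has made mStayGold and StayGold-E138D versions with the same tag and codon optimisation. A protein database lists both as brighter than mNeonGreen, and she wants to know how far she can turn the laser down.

She should measure each protein against a red reference in her own blastulae before lowering the power.

**Why is the database insufficient?** It omits how much protein folds, matures and survives in the animal. In day-old zebrafish given membrane-targeted, codon-optimised mRNA, mStayGold only rivals mNeonGreen, E138D yields about half the signal, and mBaoJin also trails it. Even a guarded prediction can underestimate power twofold. Cold-reared urchins may rank the proteins differently.

**How does she get the setting?** She co-injects each green mRNA, including mNeonGreen, with equally tagged mScarlet3 mRNA at fixed doses. Using identical settings, she images about 20 embryos per construct, three fields each. She subtracts laser-off backgrounds and averages green/red per embryo. B is the candidate's mean ratio divided by mNeonGreen's, or 1 if Kruskal–Wallis and Dunn's tests cannot distinguish them. Below saturation, she uses 10 µW divided by B and checks image quality.

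**Could switching help without any power saving?** Yes, because these proteins' advantage is slower bleaching. She should verify it with triplicate movies at matched initial signal, since equal power flatters dim proteins.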